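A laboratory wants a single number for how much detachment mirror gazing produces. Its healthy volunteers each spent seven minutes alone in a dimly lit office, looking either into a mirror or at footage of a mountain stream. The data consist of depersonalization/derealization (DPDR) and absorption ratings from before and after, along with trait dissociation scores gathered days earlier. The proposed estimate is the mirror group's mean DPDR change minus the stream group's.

Start with what produces each change. At trait level t, let S(t) be the change from sitting in the office and answering twice. Let M(t) be what the mirror adds, and V(t) what the footage adds. The proposed estimate is then

[S(t) + M(t)] − [S(t) + V(t)] = M(t) − V(t).

This equals the mirror's effect only if V(t) is zero. But passive viewing, alone in dim light, tends to raise DPDR at average and high t. The estimate is therefore too small, and recruiting more people cannot remove the bias.

We need an activity whose contribution, R(t), is near zero. Reading a neutral factual article appears to qualify, possibly because it keeps the mind working. Run the experiment with a randomized reading arm, matching room, light and duration, to obtain M(t) − R(t) ≈ M(t). Estimate this from a condition × time × trait model with repeated measures. The approximation does not extend to absorption, which reading can increase.

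The evidence that R(t) is small is thin. Inspect the readers' DPDR change at low, average and high t, and if it rises, treat the estimate as possibly still too low.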